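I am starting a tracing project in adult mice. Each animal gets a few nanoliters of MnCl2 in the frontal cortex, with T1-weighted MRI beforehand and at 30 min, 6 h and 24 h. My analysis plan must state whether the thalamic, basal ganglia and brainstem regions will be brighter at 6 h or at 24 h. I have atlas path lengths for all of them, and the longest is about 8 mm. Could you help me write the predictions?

Use those lengths only to check arrival. At roughly 5 mm/h, a speed taken from optic nerve, Mn(II) covers 8 mm in under two hours. Ranking by distance would assign the brainstem a late peak, although it has probably been receiving tracer for hours by 6 h. The injection site then largely empties by 24 h, so each region's change reflects remaining supply minus clearance.

Sort your regions by what feeds them. Predict early enhancement followed by fading for direct cortical targets, including sparsely innervated brainstem nuclei. Predict continued gains downstream of a heavily loaded relay, such as in the globus pallidus and substantia nigra reticulata beyond the striatum. Merely having an indirect route is not enough.

State that these predictions concern mean intensity, S. After alignment and normalization, calculate 100 × (S(t)/S(30 min) − 1), and compare 6 h with 24 h in a mixed model with animal as a random effect.

The evidence for this rule is limited, so call the predictions provisional and confirm that your injection sites actually fade.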